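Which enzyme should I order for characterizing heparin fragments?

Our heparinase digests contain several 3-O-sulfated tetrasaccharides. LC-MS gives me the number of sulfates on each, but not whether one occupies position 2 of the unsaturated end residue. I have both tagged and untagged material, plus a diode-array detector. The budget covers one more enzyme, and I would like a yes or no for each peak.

Most people would buy Δ4,5-glycuronidase and score whatever survives as 2-O-sulfated. However, it often leaves these tetrasaccharides intact even when that position is free, so survival cannot answer your question.

Spend the money on Δ4,5 2-O-sulfatase. Compare treated and untreated aliquots, looking for a peak that gives way to a product 79.96 Da lighter with altered retention. Next, examine your untagged compounds beside references of both types. A terminal 2-O-sulfate moves the maximum near 232 nm down about 2 nm. Commit to an answer only when enzyme and spectrum agree.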